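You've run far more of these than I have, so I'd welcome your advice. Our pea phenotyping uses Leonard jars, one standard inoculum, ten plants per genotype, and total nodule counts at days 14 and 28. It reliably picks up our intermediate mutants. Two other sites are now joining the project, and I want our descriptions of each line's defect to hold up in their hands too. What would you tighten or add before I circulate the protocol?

The main thing I'd add is a shared wild type, a non-nodulating mutant and one of your intermediates in every run, with uninoculated jars to reveal contamination. Report each line relative to its parent, since absolute counts will differ between sites.

Distribute the same seed lots and frozen inoculum stock, and specify cell dose, nutrient recipe, water quality, light and temperature. Randomize the jars and treat each jar as the replicate.

Totals can miss nodules that form but don't work, so score pink, white and green separately against shared photographs, and add shoot dry weight at day 28. Keep descriptions to what you measure, such as "fewer nodules with this strain".

Before naming the stage affected in an intermediate, have one site compare it with its parent by microscopy, using your standard strain and a second, highly effective one. In Medicago, a mediocre partner can make a partial defect look earlier and worse even when wild type nodulates on time, though pea may differ.

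Have all three sites run the reference lines first, scored blind, to expose ambiguous instructions.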